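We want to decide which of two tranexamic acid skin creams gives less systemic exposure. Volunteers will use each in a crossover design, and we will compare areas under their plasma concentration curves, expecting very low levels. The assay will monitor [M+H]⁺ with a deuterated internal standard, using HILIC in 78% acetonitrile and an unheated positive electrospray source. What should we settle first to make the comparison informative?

Settle the precursor, because unquantifiable samples could hide a difference between the creams. Under these conditions tranexamic acid forms mainly [M+ACN+H]⁺, more so as flow rises, and your planned channel misses most of the signal.

Run a standard through the column in full scan, looking 41 units above [M+H]⁺. If that ion is large, test both precursors in one batch of low-level spiked plasma. The adduct works quantitatively when ratioed to your deuterated standard's adduct. Choose by signal-to-noise, accuracy and precision, and build both exposure curves with that precursor.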